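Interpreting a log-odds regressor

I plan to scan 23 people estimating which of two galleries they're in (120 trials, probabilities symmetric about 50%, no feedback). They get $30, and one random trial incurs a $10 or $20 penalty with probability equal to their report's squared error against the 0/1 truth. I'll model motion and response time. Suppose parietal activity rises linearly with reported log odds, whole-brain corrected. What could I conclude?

The quantity starts as evidence about the gallery and becomes a belief, p. On its way to a report it also becomes a financial prospect, so reward could masquerade as probability. Under this rule honest reporting is optimal, and the expected penalty is the stake times p(1 − p). That peaks at 50% and is identical at 20% and 80%. With symmetric probabilities, expected earnings and confidence are therefore U-shaped in signed log odds and contribute essentially no linear slope. Leakage would require strongly lopsided reports or stakes tied to one gallery, and neither is indicated. Without feedback, no outcome signal enters either.

The belief next becomes a movement. Modelling response time and head motion leaves response direction behind, which would matter if higher reports always meant moving the same way during the analysed period. The response mapping settles that. Finally, the report becomes a regressor, which retains the overall estimate but discards how it was reached.

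The supported conclusion is that parietal activity tracks the reported log odds of one gallery over the other, and expected reward does not plausibly explain it. Reading this as belief assumes that response direction is separated from the report, and it does not show that the region computes the estimate.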